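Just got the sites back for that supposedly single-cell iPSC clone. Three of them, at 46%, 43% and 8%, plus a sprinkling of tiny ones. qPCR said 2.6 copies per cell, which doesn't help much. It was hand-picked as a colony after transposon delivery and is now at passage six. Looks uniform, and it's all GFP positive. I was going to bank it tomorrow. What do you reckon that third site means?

My best bet is a two-copy clone with a subpopulation carrying a third insertion. Taking the two big sites as present in every cell, 8% puts the third in roughly a fifth of them. Your qPCR can't reliably separate that (about 2.2 copies) from a true three, and GFP would look uniform either way.

There are three explanations worth considering, likeliest first:

1. Leftover transposase added or moved a copy after the founder divided. This is common in the first few divisions, and subcloning fixes it.
2. A second clone came along in the pick, which happens easily with iPSC colonies. That also needs subcloning.
3. The site is in every cell but was recovered poorly because of repeats, GC content or a nearby restriction site. In that case the clone is fine. Check whether the other transposon end, if you have it, gives a similarly low share. Occasionally a strict identity filter, such as BLAT at 95%, discards most of one site's reads, possibly because their shared flank differs from the reference. If your pipeline has one, realign with BWA-MEM, filtering on mapping quality and an intact junction instead, and see whether the three sites approach a third each.

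The tiny sites are probably background, unless they recur in an independent library with several shear points each.

The quickest bench test is ddPCR across the third junction, alongside one major junction. A ratio near 1 means poor recovery, while about 0.2 means a mixed culture. Without ddPCR, go straight to subcloning and run all three junction PCRs on 12 to 24 subclones. Finding the third site alongside the big two in only some subclones means late transposition, finding it without them suggests a second clone, and finding all three in every subclone means you were clonal all along.

I'd still freeze a few vials tomorrow, labelled as provisional, and save a pellet for DNA, but hold off on the master bank. If you subclone, deposit single cells with CloneR or CEPT and image the wells to document their origin. Also run a PCR for the transposase if you delivered it as a plasmid, since an integrated copy could keep things hopping. Karyotype whichever line you finally bank.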